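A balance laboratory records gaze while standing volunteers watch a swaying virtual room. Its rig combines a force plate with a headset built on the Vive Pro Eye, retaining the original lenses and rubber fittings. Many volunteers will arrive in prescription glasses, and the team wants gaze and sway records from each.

Gaze estimates come from images of eyes lit by infrared light. Anything interrupting that light can prevent calibration. Glasses can fold this headset's light-blocking flaps over its illuminators while leaving the display visible, so asking whether someone sees clearly is insufficient. Fog also degrades the images.

It follows that you should warm the headset, hold the flaps down during fitting, and recheck both causes before rejecting anyone. Informal experience suggests that most wearers then calibrate. Their glasses still bend and reflect light, so use known targets to measure the remaining loss of accuracy and precision.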